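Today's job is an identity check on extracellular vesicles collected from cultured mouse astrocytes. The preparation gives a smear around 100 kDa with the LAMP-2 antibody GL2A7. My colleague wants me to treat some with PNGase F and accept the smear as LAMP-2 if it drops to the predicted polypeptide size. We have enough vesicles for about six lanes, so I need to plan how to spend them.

The acceptance rule depends on GL2A7 binding after digestion, and that is just when this clone is liable to fail. Real mouse LAMP-2 would probably give an empty lane, and we could reject a good preparation.

I need an antibody shown to detect the deglycosylated protein, so I will look for a cytoplasmic tail antibody matching an isoform in these cells. The evidence on GL2A7 is limited and inconsistent between labs, and it may not carry over to vesicles. I can check that within my six lanes.

I will prepare one digest and one mock, heated and incubated alike, and divide them into three pairs. The first pair gets the tail antibody, which should show the drop to about 40-50 kDa. The second gets GL2A7. The third gets EPR21151 against CD63, a control that remains detectable after PNGase F.

A normal GL2A7 mock, a blank digest and strong, shifted CD63 would point to lost recognition, which a core band with the tail antibody would confirm. If the mock vanishes too, I will investigate handling and proteolysis.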